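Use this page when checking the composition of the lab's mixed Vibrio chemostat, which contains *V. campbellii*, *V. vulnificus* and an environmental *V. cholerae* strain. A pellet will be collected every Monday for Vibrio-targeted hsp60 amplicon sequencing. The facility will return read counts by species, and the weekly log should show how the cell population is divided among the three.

1. Run replicated even and uneven counted-cell mixtures through our extraction and PCR. In cultured mixtures, *V. vulnificus* and *V. cholerae* read slightly over twofold high when each is a tenth of the cells.
2. Compare read shares with the counts, because our protocol's bias may differ.
3. Do not simply halve their reads. Their second hsp60 copy may contribute, but the cause remains unproven.
4. Unless the mixtures support conversion, log read shares and flag both species as possible overestimates, so nobody mistakes these for cell shares.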